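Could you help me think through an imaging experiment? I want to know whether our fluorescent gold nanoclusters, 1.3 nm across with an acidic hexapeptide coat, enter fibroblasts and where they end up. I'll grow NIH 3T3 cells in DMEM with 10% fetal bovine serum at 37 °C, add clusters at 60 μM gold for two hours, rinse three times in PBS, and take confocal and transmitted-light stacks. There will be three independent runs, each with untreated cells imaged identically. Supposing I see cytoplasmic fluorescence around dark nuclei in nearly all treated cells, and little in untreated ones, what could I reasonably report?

From the fibroblast's side, these are two fairly comfortable hours in warm medium with serum. It keeps drinking by endocytosis, taking in clusters along with any adsorbed protein. The small, negatively charged particles are unlikely to tear its membrane, and two hours is ample time to reach endosomes and begin arriving in lysosomes.

Could the clusters merely be stuck outside? To mislead you, surface signal would have to survive three rinses and appear to fill the cell. The acidic coat discourages sticking, and surface label would trace the outline and pass over the nucleus. The cell's thin edges are hard to resolve axially, but fluorescence beside the nucleus in sections through its middle is good evidence of entry.

Next the cell experiences rinsing and a wait at the microscope. Prolonged time in cool PBS could make it round up, but a few minutes will neither empty its vesicles nor produce widespread entry after the free clusters have gone. Image promptly, and your transmitted-light stacks will show whether cells remain spread and free of blebs.

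You could reasonably report that the clusters enter nearly all NIH 3T3 cells within two hours at 60 μM gold, with fluorescence in the cytoplasmic region and little detectable in nuclei. The untreated cells make autofluorescence an unlikely explanation. Here, cytoplasmic includes vesicles, which are the likeliest location; naming an organelle or claiming free cytosolic clusters would need further labelling.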